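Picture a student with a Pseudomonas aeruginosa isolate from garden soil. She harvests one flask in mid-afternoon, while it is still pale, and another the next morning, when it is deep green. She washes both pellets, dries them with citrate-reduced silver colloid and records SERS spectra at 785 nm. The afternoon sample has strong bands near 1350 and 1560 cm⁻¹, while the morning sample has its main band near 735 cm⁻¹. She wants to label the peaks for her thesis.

Most of you would open a table of purine bands, reasoning that any pigment went down the drain with the washes. But washing only clears the medium. Drying kills most of the cells and appears to release what they held at harvest, right beside the silver. A compound we think of as secreted can therefore dominate the spectrum.

The colour of the flask tells you what has built up outside the cells, which follows a different schedule. Her pale culture may well give pyocyanin while her green one gives nucleobases. Here is how she finds out.

First, she starts cultures at OD 0.15 and samples early exponential, late exponential and stationary phases, at roughly 3, 6 and 24 hours. She brings every harvest to OD 0.3 and confirms the density by plating. Molecules probably compete for limited silver sites, so a much denser sample can change the pattern itself, and normalising will not undo that.

Next, she washes the cells from 1 mL three times in water, adds 80 µL of colloid and dries 10 µL drops on foil for 90 to 180 minutes. She measures the ring with a spot about 60 µm wide, or averages many positions.

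Now comes the decisive comparison. She runs both pyocyanin and nucleobase standards on her own colloid and matches whole patterns. Look for pyocyanin near 1350, 1560 and 1600 cm⁻¹, and for guanine-, adenine- and uracil-related bands near 663, 735 and 799.

Her controls are blank colloid, sterile medium, filtered final wash, and supernatant from cells mixed with colloid but never dried. Bands found only with dried cells support release during drying.

Finally, she records triplicates on three days and picks a harvest time that reproduces. This picture comes from one laboratory, and the pigment's origin inside cells is inferred, so she must establish the timing for her own isolate and medium.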